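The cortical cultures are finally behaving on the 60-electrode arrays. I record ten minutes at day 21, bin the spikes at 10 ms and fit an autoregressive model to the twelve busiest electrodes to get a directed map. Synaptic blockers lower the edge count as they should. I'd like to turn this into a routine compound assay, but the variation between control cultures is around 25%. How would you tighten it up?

I'd make each culture its own control, since 25% between cultures is quite ordinary. Let the array settle for 10 to 15 minutes after moving it, record a 20 minute baseline, dose, wait for activity to stabilise and record another 20 minutes. Compare the change from baseline with vehicle controls from the same plating.

Next, tighten the readout. Choose the twelve electrodes at baseline and keep them and the model order fixed after dosing. Use total connection strength as the main measure, because edge counts jump as borderline links cross the threshold. Report firing and burst rates too, as fewer spikes alone can mean fewer edges. Randomly thinning the recordings to matched spike counts helps separate the two, and is worth trying on your blocker data.

Nonlinear coupling can also give an autoregressive map widespread false edges. This may not affect your cultures, so check a few recordings with a nonlinear measure such as partial mutual information on mixed embedding. If your map is much denser, test both on simulated networks before trusting the edges, since that measure can itself fail on frequency-specific coupling.

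At the bench, standardise plating density and record at a fixed time after feeding, say 24 hours. Hold temperature and CO2 steady, use membrane lids to limit evaporation, and add small, prewarmed doses with DMSO at or below 0.1%. Set baseline activity criteria for inclusion beforehand.

Start with about six cultures per condition across at least three independent platings, with your blocker as a positive control in each, then use the vehicle variation to set the final numbers. If you need long exposures or many compounds, multiwell arrays are the better route because extra replicates come much more easily.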